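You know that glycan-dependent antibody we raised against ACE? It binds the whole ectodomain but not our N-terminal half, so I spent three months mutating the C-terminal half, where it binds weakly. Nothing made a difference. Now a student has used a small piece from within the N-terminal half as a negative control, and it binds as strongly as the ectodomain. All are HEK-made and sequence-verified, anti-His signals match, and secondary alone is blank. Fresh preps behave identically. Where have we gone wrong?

The misleading step was treating the negative N-terminal half as an exclusion. A glycan-dependent antibody can miss a large fragment yet bind a domain within it strongly, even when both are HEK-made, so the student's piece is now your best lead. Matching anti-His signals say nothing about glycans or folding. ACE's two domains are homologous, so the weak C-terminal signal could well be cross-reactivity.

The cause is uncertain, but I'd consider three explanations:

- The N-terminal half is glycosylated differently. Construct boundaries may change site occupancy or processing, even in the same cells. Compare glycopeptides from that region by mass spectrometry in all three proteins, looking for a form shared by the two binders.

- The half hides or distorts the epitope through misfolding, self-association or the way it coats the plate. Check it by SEC and try tag capture. Binding that appears after denaturation would support masking, and new boundaries around the complete N domain may fix it.

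- The antibody mainly recognizes a glycan, wherever it occurs. That could also explain weak binding that survives your mutations. Test a few unrelated HEK-made, His-tagged glycoproteins, and move to a glycan array if they bind.

First, though, I'd preincubate a subsaturating amount of antibody with each of the four proteins, titrated from about 1 nM to 1 µM, and measure binding to the ectodomain. Strong competition by the small piece would support a shared epitope. If the N-terminal half competes too, its failure was an effect of immobilization. Alongside that, blot all four, reduced and nonreduced, with and without PNGase F.

Then pause the C-terminal work and remove each N-glycosylation site in the small piece individually, including those carrying complex glycans. Use Asn to Gln, compare full titration curves and confirm hits with Ser/Thr to Ala. Weaker binding to protein made in GnTI-deficient cells would indicate that the antibody needs processed glycans.

Put the hits into the full ectodomain, singly and together, checking secretion and enzyme activity. Losing binding there in a well-folded protein is the decisive result, because the antibody may use a glycan on the fragment that it doesn't need on intact ACE. If binding persists, other sites may be compensating, so combine more mutations, delete that region or swap it for its C-domain counterpart. Until then, report only that it binds the isolated piece.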